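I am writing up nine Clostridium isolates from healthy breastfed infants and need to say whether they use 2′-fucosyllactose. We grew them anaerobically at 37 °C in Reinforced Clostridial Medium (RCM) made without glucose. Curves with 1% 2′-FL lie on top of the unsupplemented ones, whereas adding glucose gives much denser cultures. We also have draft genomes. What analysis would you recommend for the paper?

Most people would compare the curves statistically and report nine non-users. That comparison only describes growth in RCM. Clostridium perfringens can give the same overlapping curves there and still consume 2′-FL in yeast-Casitone, and a healthy glucose response does not exclude this. The cause is unknown, and your isolates may behave differently.

Repeat the experiment in RCM and yeast-Casitone together. The latter is YCFA without fatty acids, containing 10 g/L Casitone, 2.5 g/L yeast extract, bicarbonate, cysteine, salts, haemin and vitamins. Give each medium sugar-free, glucose, sterile and known-user controls.

After 48 hours, subtract each sugar-free curve area from its 2′-FL counterpart. Whatever that shows, run supernatants on thin-layer plates with 2′-FL, lactose and fucose standards, and assay acetate and butyrate. Report use, with medium and extent, wherever substrate loss accompanies added growth or fermentation. Accumulation of both lactose and fucose shows only cleavage.

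For remaining negatives, look for an intact GH95 fucosidase, its signal peptide and a fucosyllactose transporter. Another medium is worthwhile chiefly if GH95 is predicted to be secreted or has that transporter alongside it.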